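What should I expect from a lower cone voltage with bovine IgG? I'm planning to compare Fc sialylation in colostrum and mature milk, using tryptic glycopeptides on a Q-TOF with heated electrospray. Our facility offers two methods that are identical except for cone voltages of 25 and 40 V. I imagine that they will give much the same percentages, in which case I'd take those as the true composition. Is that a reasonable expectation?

They may agree and still both understate sialylation. With the Lys-C IgG1 Fc glycopeptide on a Xevo TQ-S, sugars can be lost in the source at a level that cone and offset tuning doesn't significantly alter. What reduces it there is lower desolvation temperature, gas flow and, to a lesser degree, capillary voltage. Your shorter peptide and Q-TOF may behave differently, so test them.

Inject one digest three times each with the facility settings, with only cone voltage and offset reduced, and with only temperature, gas flow and capillary voltage reduced. At the retention time of a sialylated glycopeptide, calculate F = D/(D + P), where P is its area and D is the area of the form one sialic acid lighter. The native lighter form must elute separately. Check that position for other truncated glycoforms as well.

If F is high everywhere, look for native coelution or try larger changes. If all losses are already negligible, keep the facility method. Otherwise, tune whichever group lowers F, or both if both do, while preserving parent signal, and then compare your milk samples.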